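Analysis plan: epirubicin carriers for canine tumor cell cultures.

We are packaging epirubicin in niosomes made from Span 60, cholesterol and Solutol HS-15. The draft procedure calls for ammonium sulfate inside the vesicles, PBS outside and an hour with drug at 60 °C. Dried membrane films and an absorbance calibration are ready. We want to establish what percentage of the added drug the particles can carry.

The membrane is built from Span 60, yet the incubation comes from rigid phospholipid liposomes. These niosomes take up doxorubicin better at room temperature, apparently because heating dissipates their gradient. Replacing PBS with pH 9 Tris also roughly doubles its entrapment, probably by leaving more drug uncharged and able to cross. That evidence is thin and may not extend to epirubicin, so we will test both buffers at both temperatures, with the following as our primary condition.

1. We will hydrate films of Span 60, cholesterol and Solutol (55:35:10 by moles) in 120 mM ammonium sulfate. Sonication and extrusion will precede drug addition, since both can release cargo.
2. Just before loading, we will replace the outside solution with 0.1 M Tris, pH 9.0.
3. Nine volumes of vesicles will receive one volume of 1 mg/mL drug in saline, at a provisional drug to membrane mass ratio of 1:10.
4. Tubes will stand unstirred in darkness at room temperature. Sampling at 15, 30 and 60 minutes will locate the peak, since drug can escape as the gradient fades.
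5. We will reserve part of each sample and promptly pellet the remainder at 4 °C. Whole suspension and supernatant will be diluted equally in 1:1 isopropanol and Tris, then read at 482 nm against matched epirubicin standards.
6. We will calculate percent entrapment as 100 × (1 − supernatant concentration/total concentration).

Vesicles with Tris on both sides will show how much uptake needs no gradient, which may be a large share. A spun tube without vesicles will reveal precipitation that could pass for entrapment, and total drug before and after incubation will reveal degradation in alkali.

The 55–70% expected for doxorubicin is only a guide here. We will adopt the condition that loads best while passing the precipitation and degradation checks, and remove free drug before treating cells.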